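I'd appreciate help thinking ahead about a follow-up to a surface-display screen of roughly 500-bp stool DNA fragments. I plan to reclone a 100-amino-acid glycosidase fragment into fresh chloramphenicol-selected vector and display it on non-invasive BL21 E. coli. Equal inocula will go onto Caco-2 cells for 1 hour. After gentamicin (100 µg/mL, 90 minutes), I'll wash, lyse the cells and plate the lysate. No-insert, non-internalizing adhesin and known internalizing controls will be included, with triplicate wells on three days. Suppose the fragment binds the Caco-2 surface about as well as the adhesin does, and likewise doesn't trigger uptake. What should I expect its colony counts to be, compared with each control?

Let's start with what gentamicin protection was built for: drug-sensitive enteric bacteria invading cultured epithelial cells. It relies on the drug killing bacteria outside, the host membrane sheltering those inside, and the bacteria surviving lysis. BL21 is gentamicin-sensitive and tolerates mild detergent lysis, while intact Caco-2 cells admit little drug in 90 minutes, so our materials fit.

Our unusual ingredient is stool DNA, which can carry resistance genes, so we should ask whether the insert could keep extracellular bacteria alive. It would have to protect against 100 µg/mL, many times the usual inhibitory concentration. But we have a defined 100-residue piece of a glycosidase, exported to the surface. Aminoglycoside resistance enzymes are generally larger, belong to other families, and need cytoplasmic cofactors such as acetyl-CoA or ATP. Recloning into fresh vector also leaves behind any resistance picked up elsewhere in the original clone, and chloramphenicol resistance doesn't confer gentamicin resistance. We can set that aside.

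Next we ask whether binding alone produces colonies. Attached bacteria remain exposed to the drug, so nearly all die. Keeping more bacteria against the cells can still yield a few extra survivors, through incidental uptake or shelter in crevices. That might lift counts a few-fold over no insert, as a rough estimate, but is unlikely to rival an efficient entry protein. The adhesin control experiences the same effect, which makes it our best comparison.

So we should expect the fragment's counts to be about the same as the non-internalizing adhesin's, at or modestly above the no-insert background, and far below the internalizing control's, roughly tenfold to a thousandfold depending on its potency. A small excess over no insert would not indicate an entry activity. To see the binding itself, we would plate washed wells without gentamicin, where the fragment and adhesin should both exceed no insert.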